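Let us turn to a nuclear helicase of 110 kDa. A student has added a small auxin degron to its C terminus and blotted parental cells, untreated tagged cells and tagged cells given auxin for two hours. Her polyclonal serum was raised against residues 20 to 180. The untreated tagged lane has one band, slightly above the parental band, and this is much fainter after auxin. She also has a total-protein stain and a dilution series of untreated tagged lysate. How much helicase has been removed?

You would have reason to hesitate if the serum had been raised against a short stretch at the tagged end. Such a serum can rely on an epitope that includes the free terminus, so tagging alone can erase the signal. But look at her immunogen. It lies near the N terminus, hundreds of residues from the junction, and the shifted band in untreated cells shows that the serum sees the fusion. The ordinary reading is right, and she can quantify the blot she has.

Subtract local background from each band and divide by the total-protein signal for its lane. Use the dilution series to confirm that the readings lie within the linear range. Now divide the auxin value by the untreated tagged value and subtract that ratio from one. This is the fraction removed. If the treated band is weaker than the lowest reliably measured dilution, she should report the minimum depletion set by that dilution. She then repeats the measurement in independent cultures to estimate its variability, using the same serum.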